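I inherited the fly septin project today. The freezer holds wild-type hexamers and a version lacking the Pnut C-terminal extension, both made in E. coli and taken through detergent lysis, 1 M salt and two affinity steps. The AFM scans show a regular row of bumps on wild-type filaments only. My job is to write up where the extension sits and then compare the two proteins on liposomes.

Before I write anything, I need to know what the bumps are made of. Septins bind membranes, and these met plenty in the lysate. Salt won't break hydrophobic contacts, so bacterial lipid could have followed them through both columns without showing on a protein gel.

Does the spacing help me? It doesn't, because lipid held at repeating sites would repeat too. Nor does the truncation, which would remove the extension and its cargo together.

So I'll extract each stock and a buffer blank with chloroform and methanol, and request mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent. To get phospholipids per hexamer, I'll measure phosphorus in the washed organic phase, where bound nucleotide won't inflate it.

If I find lipid, I'll wash immobilized protein with CHAPS, remove the detergent, confirm that the hexamers are intact and rescan. Bumps that disappear and come back with added lipid would point strongly to cargo.

The liposomes can wait until both loads are low and similar. Whether occupied sites shift affinity is untested, so I'll measure binding before and after stripping.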